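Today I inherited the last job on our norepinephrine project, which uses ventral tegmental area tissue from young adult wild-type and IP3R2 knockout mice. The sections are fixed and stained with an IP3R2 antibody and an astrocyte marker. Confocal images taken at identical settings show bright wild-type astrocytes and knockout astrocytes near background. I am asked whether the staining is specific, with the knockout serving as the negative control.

A rushed report could wrongly treat these knockouts as blank if the readout were live calcium. In this region, most knockout somata may still answer 10 μM norepinephrine with a prolonged rise, around a third the size of wild-type oscillations. Support for that is slim, and labs differ over whether even wild types respond. For calcium work, I would confirm our wild-type responses and then compare size and shape.

But my images measure antibody binding in fixed tissue. Calcium release through other channels cannot restore the deleted protein, so the knockout is the right negative control, and I can use it normally.

I'll outline cells using the astrocyte marker with genotypes hidden, measure antibody intensity, subtract background consistently and average by mouse. I'll also compare knockout sections with sections lacking primary antibody, to see how much nonspecific binding remains. If wild-type labeling is clear and the knockout sits at background, I'll report that the staining is specific for IP3R2 under our conditions.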